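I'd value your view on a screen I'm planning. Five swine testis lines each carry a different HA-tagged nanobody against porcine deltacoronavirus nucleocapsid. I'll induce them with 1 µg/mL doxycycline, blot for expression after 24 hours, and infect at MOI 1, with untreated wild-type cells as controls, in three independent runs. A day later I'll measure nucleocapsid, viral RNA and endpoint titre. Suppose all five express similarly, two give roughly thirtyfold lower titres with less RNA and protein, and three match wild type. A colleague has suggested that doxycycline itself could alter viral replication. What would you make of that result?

Let's follow one cell. It takes up doxycycline and spends a day accumulating nanobody. We then change its medium and add virus, and newly made nucleocapsid meets the nanobody already in the cytoplasm. A short wash won't empty that pool, and keeping doxycycline in the medium afterwards maintains it, so the cell should still be in the intended state during replication.

That cell also experiences doxycycline itself, which can slow mitochondrial translation and alter metabolism, while our wild-type control does not. To explain the result, the drug would have to cut titres thirtyfold. Yet three other lines receive the same dose, make similar amounts of nanobody and match untreated wild type. They show that neither doxycycline at 1 µg/mL nor nanobody expression in general has much effect here. Masking is also unlikely, since it would require the drug to cancel inhibition almost exactly in all three.

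Our cell might instead belong to a line that happens to support the virus poorly, particularly if it was cloned. The other lines cannot fully exclude that, but two separate thirtyfold defects in otherwise healthy cells are less likely than two effective nanobodies. Comparing each hit with and without induction would be a natural confirmation, allowing for leaky expression.

We should read this as two nanobodies that inhibit replication inside cells and three that do not at these expression levels. Lower infectious titre and RNA also show that the result goes beyond nanobody interference with nucleocapsid detection. Doxycycline is not a credible explanation for this pattern, and we should take the two hits forward.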